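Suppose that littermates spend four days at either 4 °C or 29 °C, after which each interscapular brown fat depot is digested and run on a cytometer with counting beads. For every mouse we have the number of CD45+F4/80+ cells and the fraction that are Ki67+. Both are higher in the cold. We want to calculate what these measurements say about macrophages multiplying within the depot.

These data arise when the cytometer pools every leukocyte that binds enough F4/80 antibody. In cold brown fat, that includes macrophages and an expanding population of monocyte-derived dendritic cells.

Let a subset contain n cells, of which a fraction p are cycling. It contributes n × p positive events. If the gate contains N cells and w = n / N, the measured fraction is

P = Σ(n × p) / N = Σ(w × p).

Each subset therefore supplies w × p / P of the signal.

For illustration only, hold macrophage cycling at 2% and dendritic cell cycling at 30%. With dendritic cells forming 5% of the gate, P = 0.95 × 0.02 + 0.05 × 0.30 = 3.4%. Raise their share to 25%, and P becomes 9%, of which they supply about 83%. The reading has more than doubled with no change in macrophage cycling.

Since P cannot determine its own terms, we must measure them.

1. Separate the subsets, as everything else depends on this. Exclude eosinophils and monocytes, select CD64+MerTK+ macrophages, and identify remaining CD11c+MHCII+ dendritic cells, using CD11b and CD209a for the monocyte-derived group.

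2. If single-cell data exist, check whether Adgre1+ cells expressing Birc5, Top2a and Mki67 carry Cd209a and Itgam or macrophage markers such as Folr2 and Trem2.

3. Measure n per depot and p at both temperatures, then calculate each contribution.

4. Back-gate cycling events and confirm with a two-hour EdU pulse around days three to four. Only a rise in the macrophages' own labelling supports increased macrophage proliferation.

Transcripts suggest that dendritic cells dominate the cycling while macrophages are recruited. That rests on one depot and time point, without flow confirmation or tracing, so treat it as an expectation. Without the separate terms, N and P describe only "F4/80+ myeloid cells".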